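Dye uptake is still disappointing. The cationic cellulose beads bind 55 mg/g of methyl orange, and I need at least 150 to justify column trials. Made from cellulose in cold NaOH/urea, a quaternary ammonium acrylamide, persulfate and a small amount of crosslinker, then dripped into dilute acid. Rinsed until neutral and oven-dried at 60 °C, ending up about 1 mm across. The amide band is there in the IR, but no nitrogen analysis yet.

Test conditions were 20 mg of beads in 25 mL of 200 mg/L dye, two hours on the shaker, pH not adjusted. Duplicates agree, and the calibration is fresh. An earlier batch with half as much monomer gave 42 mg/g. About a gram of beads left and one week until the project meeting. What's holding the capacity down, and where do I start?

My best bet is that oven drying collapsed the pores, so the dye barely penetrates in two hours. Poor grafting comes next, since persulfate initiates slowly in the cold and oxygen inhibits polymerisation. Strong alkali can also hydrolyse the amide to carboxylate, which repels methyl orange. Your IR isn't conclusive, because water and residual urea absorb in the amide region.

Start these today:

- Run crushed and intact beads, presoaked in water, for 2, 24 and 48 hours near pH 7. Use 10 mg per 25 mL, since your current dose needs 60% removal to reach the target.
- Submit thoroughly washed beads for nitrogen analysis. Binding 150 mg/g takes about 0.46 mmol/g of charge, or at least 1.3% nitrogen.
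- Make a fresh batch and test it never-dried, drying a separate portion to get the solids content.

If crushing or extra time helps substantially, switch to smaller, never-dried beads, which also suit a column.

If nitrogen is low, graft onto preformed wet beads in neutral, nitrogen-purged water at 60 to 70 °C for about three hours. This also limits hydrolysis, the suspect if nitrogen is adequate but even never-dried beads bind poorly.

Your fallback is to cationise wet beads with glycidyltrimethylammonium chloride and dilute NaOH, avoiding radical chemistry altogether.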